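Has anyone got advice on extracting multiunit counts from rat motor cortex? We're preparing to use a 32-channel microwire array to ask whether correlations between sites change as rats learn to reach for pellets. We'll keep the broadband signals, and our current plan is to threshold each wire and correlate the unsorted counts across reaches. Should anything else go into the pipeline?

I would start by whitening across channels. With Utah arrays in macaque V1, unwhitened crossings often coincide within ±0.5 ms across electrodes, and whitening largely removes those events and lowers correlations. Whether rat microwires behave similarly is unsettled, so include a check.

For each pair, count ±0.5 ms coincidences among ordinary crossings, then recount after jittering times by a few milliseconds. A partner firing at 30 spikes/s gives roughly 3% by chance. If you are at chance throughout training, ordinary thresholding is unlikely to have this problem. If you are above it, also inspect the ground, reference and affected wires.

To whiten, run a 300 Hz third-order Butterworth high-pass both ways and subtract the median across wires, producing X. From its covariance EΛEᵀ, compute W = EΛ^(−1/2)Eᵀ with near-zero eigenvalues regularized. Locate 3σ crossings in WX, recompute W from X without them, and transform the complete recording. Detect at 6σ of the whitened background, align to troughs, exclude deflections beyond 20σ and keep the deeper of troughs within 0.2 ms.

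Make that your starting pipeline, and use the same procedure at every stage of learning.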